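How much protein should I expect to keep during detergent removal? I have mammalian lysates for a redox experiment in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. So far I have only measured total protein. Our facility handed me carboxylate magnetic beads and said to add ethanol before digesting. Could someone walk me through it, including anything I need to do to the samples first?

Best answer: You should keep around 90% or more at the binding step, and your lysates can go in at their present pH.

The technique is SP3. Many protocols specify pH 7 or higher, and it sounds reasonable that negative beads would repel SDS-coated protein. Yet even albumin, which tolerates plenty of ethanol when folded, binds efficiently from your kind of buffer. The likely reason is that ethanol loosens the detergent and aggregates unfolded protein onto the beads, while concentrated MES screens the charges. That mechanism is unproven, but you have no need to abandon a pH chosen to limit stray thiol oxidation.

1. Shear the DNA, since it interferes with binding, and incubate at 55 °C for 30 minutes if you have not already. Your N-ethylmaleimide is compatible, though total-thiol controls must be lysed without it.
2. Mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes.
3. Pipette in 400 µl of absolute ethanol to reach about 63%, and shake for five minutes.
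4. Leave the tube on the magnet for two minutes, then save the liquid.
5. Rinse the beads twice with 80% ethanol.
6. Digest on the beads in 50 mM HEPES, pH 7.7, using trypsin and Lys-C, each at 1:100 enzyme to protein by mass. Collect the peptides, elute again and pool.

To find your binding loss, multiply the saved liquid's protein concentration by its volume and divide by 200 µg. Make standards in the same detergent and ethanol mixture, or use a gel. If you lose much more than 10–20%, look at assay background, ethanol percentage, bead quantity and shearing first.

Don't judge binding by final peptide yield, which can be about half the input even when everything works. Do run a pilot if you move to more acidic buffers, very dilute samples or unusual proteins.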